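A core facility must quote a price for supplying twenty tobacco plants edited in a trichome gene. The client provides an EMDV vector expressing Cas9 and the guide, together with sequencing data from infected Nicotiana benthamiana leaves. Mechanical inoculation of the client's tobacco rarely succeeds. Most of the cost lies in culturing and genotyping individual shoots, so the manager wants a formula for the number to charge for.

A hasty quote would equate leaf editing with plant yield and cover half the necessary shoots. Editing first requires infection, so inoculate a healed N. benthamiana scion on a tobacco rootstock. This gives roughly triple the editing of tobacco on top, despite source-sink expectations. Next, measure f, the indel fraction in rootstock leaves. Reads sample the whole tissue, whereas shoots apparently arise preferentially from uninfected cells, leaving about f/2 edited. Twenty plants therefore require 20/(f/2) shoots, or 80 when f is 0.5. Add a margin, and check this loosely established factor on early shoots.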